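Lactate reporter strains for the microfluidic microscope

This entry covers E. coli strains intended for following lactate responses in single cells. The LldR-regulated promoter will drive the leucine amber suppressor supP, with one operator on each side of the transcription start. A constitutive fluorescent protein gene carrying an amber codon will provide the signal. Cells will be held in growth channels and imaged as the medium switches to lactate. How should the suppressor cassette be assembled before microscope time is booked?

1. Leave both operators where repression requires them. The downstream one will be copied into RNA, so the transcript will carry operator sequence ahead of the tRNA.

2. Put a self-cleaving hammerhead ribozyme between that operator and supP. This step matters most. It is tempting to join the two directly and count on RNase P, which trims natural tRNA leaders, but under this promoter a direct join can leave supP with no function at all. Adding the ribozyme restores inducible readthrough. The extension may stay attached and disable the tRNA, or too little RNA may accumulate without a folded spacer. The design is the same in either case.

3. Position the cut immediately before the tRNA's first nucleotide, so that cleavage gives the mature 5′ end. Make the ribozyme's 5′ arm complementary to the first bases of supP, because that pairing sets up the cleavage site.

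4. Do not swap in a natural leader without testing it. Behind an operator, a leader is not an established replacement for the ribozyme.

5. Use a suppressor-free host with normal release factors. A resident suppressor would give signal of its own, and uninduced readthrough stays substantial in cells lacking release factor 1.

6. If you want to keep a direct fusion, test it in bulk culture first, using constitutive GFP with one amber codon at a tolerant site. Measure fluorescence per optical density, with and without lactate, for the fusion, the ribozyme version, a constitutive suppressor and no suppressor. This reveals a failed cassette, although it does not reveal why it failed.

7. Act on the result before imaging. If nothing gives signal, troubleshoot the assay. If only the constitutive suppressor does, recheck the promoter and ribozyme. Keep a fusion that has ample induced signal above background and acceptable leak. If it is weak and the ribozyme version works, load the ribozyme strain.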